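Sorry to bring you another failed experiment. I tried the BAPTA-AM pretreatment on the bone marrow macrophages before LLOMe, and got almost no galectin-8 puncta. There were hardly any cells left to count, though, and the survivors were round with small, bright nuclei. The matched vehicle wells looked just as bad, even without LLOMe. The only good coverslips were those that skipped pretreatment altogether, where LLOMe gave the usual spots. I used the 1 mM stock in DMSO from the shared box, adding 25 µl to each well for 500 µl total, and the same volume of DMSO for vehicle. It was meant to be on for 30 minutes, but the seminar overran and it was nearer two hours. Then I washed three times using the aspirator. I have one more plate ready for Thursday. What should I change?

The DMSO is almost certainly the culprit. Adding 25 µl in 500 µl gives 5%, and two hours of that can kill macrophages, which explains the vehicle wells. Aspiration probably stripped off more cells, but the condensed nuclei suggest they were already dying. Your LLOMe and staining are fine.

Make a fresh 10 mM BAPTA-AM stock in anhydrous DMSO and dilute it 1:1,000 in warm medium, giving 10 µM and 0.1% DMSO. Your previous 50 µM was also on the high side. If the shared stock is all you have, use 5 µl per 500 µl, with a matched 1% vehicle. Load for a timed 30 minutes, ideally without serum, whose esterases cleave the AM ester. Wash twice by hand down the well wall, never letting the coverslip dry, then add LLOMe as usual.

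If you can spare three wells before Thursday, compare washes alone, the new vehicle and the new BAPTA-AM. Losses in all three point to handling, while losses only with BAPTA-AM mean dropping to 5 µM.

On the day, run no pretreatment, vehicle and BAPTA-AM, each with and without LLOMe, and check that the cells are still spread before adding it. Co-stain for galectin-3 as your main damage marker and count it separately, because BAPTA-AM can block galectin-8 recruitment to damaged phagosomes and may do the same after LLOMe. If galectin-8 falls while galectin-3 holds or rises, suspect failed recruitment rather than protection. Don't worry if puncta increase, since chelation can impair repair.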